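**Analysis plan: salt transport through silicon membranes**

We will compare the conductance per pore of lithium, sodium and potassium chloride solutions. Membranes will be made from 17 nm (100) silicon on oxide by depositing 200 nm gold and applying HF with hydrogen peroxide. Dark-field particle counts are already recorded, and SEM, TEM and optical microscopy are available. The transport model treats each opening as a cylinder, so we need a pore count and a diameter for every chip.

The cylinder model will be applied only to batches whose etch has been shown to give round openings. We will start at about 20 mM peroxide and 19 M HF, freshly mixed from water, 49% HF and 30% H2O2 at 160:320:1 by volume. Chips will receive 10–20 µL for about 60 seconds, with backside oxide protected and full precautions against potentially fatal HF contact.

A large excess of HF will not count as evidence of roundness. At around 150 mM peroxide, gold can migrate along thin silicon and leave slits up to micrometers long. Their widths stay below 10 nm, so width alone would pass them and inflate the conductance per pore.

Because support for this concentration is only qualitative, each batch will include a test chip surveyed by SEM across several micrometers. Slits will trigger a repeat at half the peroxide with HF unchanged. Surface tracks alone will not disqualify a batch. Circular oxide undercuts, typically 200–300 nm across in differential interference contrast, will establish roundness and pore number. TEM will supply diameters.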